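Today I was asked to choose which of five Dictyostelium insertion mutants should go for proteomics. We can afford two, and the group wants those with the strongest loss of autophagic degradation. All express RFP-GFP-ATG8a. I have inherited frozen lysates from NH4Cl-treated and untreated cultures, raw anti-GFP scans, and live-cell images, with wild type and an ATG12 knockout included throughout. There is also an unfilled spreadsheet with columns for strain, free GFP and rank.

I should rank these mutants by the cleaved RFP-GFP band near 54 kDa, once I have confirmed its identity. The reporter can shed ATG8a without its fluorophores ever separating detectably. If I fill in the free GFP column and pass over the larger fragment as an intermediate, even wild type could score about zero, and background would decide where our money goes.

1. I will check that every strain received the same treatment, 100 mM NH4Cl twice for two hours each. This slows lysosomal digestion and lets product build up, so unequal treatment would distort the ranking.
2. I will work out fragment sizes from the plasmid map, linkers included, and make sure the scans span 20 to 100 kDa. Any trimmed membrane needs rerunning.
3. I will probe the saved lysates for RFP and, if we have the antibody, ATG8a. The roughly 70 kDa reporter should bind both, while the 54 kDa product should bind anti-RFP but lack ATG8a.
4. I will confirm that the product is reduced in the ATG12 knockout. This matters because the expected pattern comes from only one construct under one treatment. A faint remnant is plausible, since these cells still make some autolysosomes.
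5. I will replace the spreadsheet column with product / (product + full-length reporter), using background-subtracted anti-GFP intensities.
6. I will inspect 27 kDa and include that signal as product only if a band is present and the controls show that it needs autophagy. A blank there is no reason to reject a blot.
7. I will count red-only puncta as a share of red-only plus yellow puncta in the images. Low-scoring mutants should fall below wild type here too, though perhaps by a different factor.

I will nominate the two mutants with the lowest reproducible fractions and supporting images, describing their scores as comparisons between strains rather than degradation rates.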